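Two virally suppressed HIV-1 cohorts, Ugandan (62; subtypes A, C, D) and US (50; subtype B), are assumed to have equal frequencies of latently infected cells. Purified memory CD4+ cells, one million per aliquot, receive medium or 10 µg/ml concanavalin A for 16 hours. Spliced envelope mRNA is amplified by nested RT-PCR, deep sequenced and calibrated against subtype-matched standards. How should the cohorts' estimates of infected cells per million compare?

Your main concern in moving this assay between cohorts is that HIV reservoir methods were largely developed on subtype B. They rely on primers matching the virus and on the splice sites being conserved. Mismatches in A, C or D could lower recovery severalfold and mimic a smaller Ugandan reservoir. However, the major splice sites are well conserved, and your subtype-matched standards address systematic differences in amplification and read mapping. Individual variants may still amplify poorly, but that should mostly add scatter.

The method also assumes that concanavalin A induces a similar fraction of latent proviruses in each cohort. Subtype promoters do differ, with C often carrying an extra NF-κB site, and background immune activation may differ too. But concanavalin A acts broadly through host T-cell signalling, and all these subtypes retain the NF-κB, Sp1 and Tat-responsive machinery it engages. Purifying memory cells also removes differences in the proportion of naive cells. A twofold artefact would require one cohort to reactivate half as well under strong stimulation, and nothing here suggests that. Modest differences are more plausible, and the medium-only aliquots will show any difference in baseline transcription.

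Given equal underlying frequencies, you should expect approximately equal estimates per million memory CD4+ cells in the Ugandan and US cohorts, with widely overlapping individual values. Both will fall below the total infected-cell frequency, because the assay detects only proviruses that produce spliced envelope RNA during that single stimulation.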